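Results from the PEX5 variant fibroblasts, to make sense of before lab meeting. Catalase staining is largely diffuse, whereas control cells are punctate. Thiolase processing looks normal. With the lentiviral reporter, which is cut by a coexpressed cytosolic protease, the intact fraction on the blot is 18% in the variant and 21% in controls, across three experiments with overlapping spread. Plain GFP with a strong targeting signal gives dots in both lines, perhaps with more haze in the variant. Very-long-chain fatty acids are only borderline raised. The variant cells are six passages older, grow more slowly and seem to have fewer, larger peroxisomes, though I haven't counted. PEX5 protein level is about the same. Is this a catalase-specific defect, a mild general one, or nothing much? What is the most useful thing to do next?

My best bet is a mild PTS1 import defect that shows mainly in catalase, but you can't yet blame the variant. Catalase has a weak targeting signal, so it suffers first when import declines, and fibroblast ageing does the same thing. Your variant cells are older and slower, making that a serious alternative.

The other results fit either explanation. Thiolase uses PTS2, so normal processing only shows that route is working. Strongly targeted GFP can form dots despite reduced import, and normal PEX5 levels say little about function.

The 18% versus 21% cannot exclude a general defect. The protease may ride into peroxisomes on the reporter and keep cutting, which would make both values low and similar. If the half that loses the signal is fluorescent, compare its peroxisome to cytosol brightness instead, weighted by peroxisomal volume, since that may differ between your lines. A version without the signal should be diffuse and fully cut.

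The most useful next experiment is rescue. Transduce the variant cells with modestly expressed wild-type PEX5 (long isoform), variant PEX5 or empty vector, alongside passage-matched controls. After about a week, stain for catalase and PMP70, and score roughly 100 cells per condition blind, in three experiments. Those images also give you peroxisome number and size.

Rescue by wild type but not equally expressed variant implicates the mutation. Diffuse catalase in equally aged controls points to ageing. If it remains ambiguous, compare both alleles in PEX5 knockout cells with weak and strong signals.

For lab meeting, I'd say that catalase import looks impaired, with specificity and cause still unresolved.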